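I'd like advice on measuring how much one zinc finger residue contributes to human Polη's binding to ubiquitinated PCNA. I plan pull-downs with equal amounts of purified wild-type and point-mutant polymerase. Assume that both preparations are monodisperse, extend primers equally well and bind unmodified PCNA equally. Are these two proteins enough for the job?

Yes. A second design matters when poor rescue in cells is used to judge the domain, because a Polη finger mutant can accumulate poorly on chromatin and perform worse than a nuclear-targeted truncation. Your proteins are purified, matched in amount and intact in their other activities, and neither has to reach chromatin.

Titrate each against ubiquitinated PCNA, with unmodified PCNA and empty beads as controls, and quantify replicates within the linear detection range. Go ahead with the pair, and report the binding difference as the effect of that substitution.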